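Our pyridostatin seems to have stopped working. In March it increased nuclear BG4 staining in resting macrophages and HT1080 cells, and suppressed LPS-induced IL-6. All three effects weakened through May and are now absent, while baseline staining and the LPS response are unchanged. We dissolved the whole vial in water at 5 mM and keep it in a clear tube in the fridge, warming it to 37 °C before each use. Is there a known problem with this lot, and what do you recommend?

Your stock has most likely degraded in storage. I have no information on your lot, though the supplier can check the number for complaints. A bad lot is unlikely, however, because this vial worked in March. Three effects fading together across two cell types, with unchanged controls, fits a solution that has spent months in water with repeated warming and light exposure.

The other possibility is that compound has precipitated or stuck to the tube. Spin it and look for a pellet, but replace it either way. Raising the dose would leave you with an unknown concentration and possibly breakdown products.

Buy a fresh vial of the same salt form and make a 5 to 10 mM stock in anhydrous DMSO, or in water if the datasheet supports it, using the molecular weight of that salt. Freeze single-use aliquots in amber or foil-wrapped low-binding tubes at -80 °C, and aim to use them within about six months. Thaw each at room temperature, dilute into medium just before dosing and discard the remainder. If you switch to DMSO, match it in the vehicle wells, ideally at 0.1% or less.

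To confirm, compare old stock, new stock and vehicle on HT1080 cells at your March dose and timing, and stain them together for BG4. If only the new stock works, you have your answer and can return to the macrophages. LC-MS of both stocks would distinguish breakdown from simple loss, should you need to know. If the new one also fails, run a dose response from 1 to 10 µM and check for anything both cultures share that has changed, particularly serum or medium.

Record a UV spectrum of the new stock as a reference, and track the HT1080 response in each run so that any drift shows early. Flag the experiments done since March as having an uncertain dose, and repeat those that matter, especially the negative ones.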